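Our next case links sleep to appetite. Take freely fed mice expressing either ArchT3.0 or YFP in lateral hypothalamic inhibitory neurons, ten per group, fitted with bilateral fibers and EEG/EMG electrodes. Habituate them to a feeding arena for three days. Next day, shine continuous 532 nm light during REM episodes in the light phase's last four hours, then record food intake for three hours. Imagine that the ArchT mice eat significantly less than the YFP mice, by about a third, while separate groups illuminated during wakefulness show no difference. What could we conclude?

The main alternative to consider is that silencing disturbs sleep, and that poor sleep then changes appetite. Light leakage and tissue heating are shared by the YFP mice, but an arousal caused by ArchT itself would not be. To explain a one-third fall in intake, however, the disturbance would probably have to be substantial. Activating lateral hypothalamic inhibitory neurons generally promotes waking, so silencing them is unlikely to wake the mice, although some are REM-active and episodes could shorten. REM occupies only roughly 15 to 25 minutes of those four hours, and modest sleep loss tends, if anything, to increase eating. The EEG/EMG records allow a direct comparison of REM duration, awakenings and sleep during the feeding test.

A lingering effect of prolonged proton pumping, regardless of state, is also conceivable. The null result during wakefulness argues against this, provided that illumination time and timing were comparable.

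The reasonable conclusion is that activity in these neurons during REM sleep contributes to normal food intake over the following hours, whereas equivalent silencing during wakefulness has no detectable lasting effect. Disturbed sleep is an unlikely explanation. The experiment does not establish whether non-REM activity also matters, which subpopulation is responsible, or whether the deficit outlasts three hours.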